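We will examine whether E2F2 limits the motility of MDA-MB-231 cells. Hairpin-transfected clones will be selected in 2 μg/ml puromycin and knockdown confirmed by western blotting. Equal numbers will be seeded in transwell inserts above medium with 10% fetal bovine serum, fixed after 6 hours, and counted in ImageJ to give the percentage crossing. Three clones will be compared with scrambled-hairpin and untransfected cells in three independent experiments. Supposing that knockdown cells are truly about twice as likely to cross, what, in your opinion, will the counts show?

E2F2 is a cell-cycle transcription factor, so knocking it down could change proliferation, and a transwell count cannot distinguish a cell that crossed from one born on the underside of the membrane. Whether this matters depends on how much division can occur during the assay.

MDA-MB-231 cells double in roughly 25 to 35 hours. Over 6 hours, that allows an increase of about 13 to 18% at most, and freshly trypsinized cells spend part of that time attaching and passing through the pores. Even if one group stopped dividing entirely while the other grew normally, the ratio would shift by less than about a fifth. A realistic growth difference would shift it by only a few percent. Because equal numbers are seeded, growth differences during selection do not carry over into the starting count either. Proliferation therefore could neither create nor hide a twofold effect.

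Six hours is also a reasonable window for this highly motile line to move toward serum, giving countable numbers without exhausting the cells in the upper chamber.

I expect the knockdown clones to show about twice the percentage crossing of the controls, for example around 20% against 10%, with scrambled-hairpin and untransfected cells close to each other. Individual clones will vary somewhat, but a consistent increase in all three across the independent experiments would support the conclusion that E2F2 limits the motility of these cells.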